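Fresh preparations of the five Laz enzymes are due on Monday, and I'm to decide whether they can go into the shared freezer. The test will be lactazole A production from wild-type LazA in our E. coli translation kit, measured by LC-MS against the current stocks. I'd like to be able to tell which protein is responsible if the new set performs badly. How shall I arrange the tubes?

Checking one activity after another sounds tidy, but it would make good enzymes look faulty. Even healthy LazDEF, LazBF and LazC, used in succession, give mostly overdehydrated Dha4-lactazole. Combining the last two additions just gives underdehydrated Ser10-lactazole instead. Every tube therefore needs the full set from the beginning.

Per tube, I need 2.5 µL of translation plus 12.5 µL of premix. My premix is 50 mM Tris at pH 8.0, 1 mM DTT, 5 mM ATP, 10 mM MgCl2, 10 µM Streptomyces tRNA-Glu, 1 µM each of its synthetase, LazD and LazE, and 2 µM each of LazB, LazC and LazF. Old and new sets will sit side by side at 25 °C for about 16 hours.

To locate a fault, I can swap one new protein at a time into the old premix, which keeps the start simultaneous.

Working enzymes should give doubly charged m/z 701.20, with 692.20 and 710.20 below 1%. I'll release the batches if I see that pattern, a comparable yield, and retention and MS/MS matching our standard.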